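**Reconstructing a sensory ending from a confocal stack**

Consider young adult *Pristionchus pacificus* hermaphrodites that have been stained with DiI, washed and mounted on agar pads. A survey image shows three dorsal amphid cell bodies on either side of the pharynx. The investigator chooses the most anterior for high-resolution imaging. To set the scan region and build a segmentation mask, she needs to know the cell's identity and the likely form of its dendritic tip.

Expect two cilia arising from a bulbous base, because this cell is most likely ADF. The *C. elegans* chart would suggest ASK and a single cilium. However, ADF apparently fills in *P. pacificus* while ASI stays dark, producing a similar trio with different members: ADF, ASK and ADL.

Begin by establishing which cell is ADL. Only its axon bypasses the amphid commissure, reaching the nerve ring laterally and dividing into dorsal and ventral branches. Cilium number would mislead, as ADL has one here and two in *C. elegans*. Confirm with DiO, which stains only the posterior member of the trio, and count forward. A *Ppa-odr-7* reporter should label the anterior member.

Next, scan far enough back to include a large, irregular periciliary compartment about 14 µm behind the nose, adjusting on pilot images. Segment it together with both forward-running cilia, which may be bundled too tightly to resolve.

Report the cell as putative ADF, since that homology rests largely on the ending's shape. Dauers may stain differently and require fresh mapping.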